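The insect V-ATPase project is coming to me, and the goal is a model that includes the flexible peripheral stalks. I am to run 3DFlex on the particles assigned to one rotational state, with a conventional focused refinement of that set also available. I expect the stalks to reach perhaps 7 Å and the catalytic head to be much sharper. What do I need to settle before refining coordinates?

Above all, I need to see the unmasked half-map FSC. Certain 3DFlex reconstructions show false high-resolution agreement there while the tightly masked curve looks healthy. If overfitted background noise is responsible, that would explain why masking hides it. I can't tell in advance whether a V-ATPase will do the same, so I will plot both curves to Nyquist for both refinements and mark the start of any plateau or rise peculiar to 3DFlex.

I will also compare the stalk densities, since an affected map can still be much better for moving parts. With clean unmasked curves, I will just use the better map.

Otherwise, sharing the work between maps seems sensible, though any advantage over refining solely against 3DFlex would be conjecture on my part. For stalks at 7 Å and a 3DFlex-only rise from about 4 Å, I will filter that map to 8 Å and fit only the predicted stalk structures into it. Then I will build the rest into the focused map and refine the entire model there.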